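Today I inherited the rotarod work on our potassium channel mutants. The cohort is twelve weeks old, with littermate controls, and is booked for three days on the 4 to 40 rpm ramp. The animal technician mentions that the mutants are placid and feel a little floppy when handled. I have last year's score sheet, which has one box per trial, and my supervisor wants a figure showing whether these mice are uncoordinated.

Normally I would write down fall latency, but floppy mice might walk well and simply cling badly, and I would mislabel them uncoordinated. Ending at the first passive revolution could hide that phenotype altogether. My sheet needs three boxes per trial: time to first revolution (or trial end, if none), number of revolutions, and time to fall or cutoff. I will plot where the genotypes separate. A gap before the first revolution fits a coordination deficit. A gap only afterward, with fewer revolutions, suggests they cannot or will not hang on.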